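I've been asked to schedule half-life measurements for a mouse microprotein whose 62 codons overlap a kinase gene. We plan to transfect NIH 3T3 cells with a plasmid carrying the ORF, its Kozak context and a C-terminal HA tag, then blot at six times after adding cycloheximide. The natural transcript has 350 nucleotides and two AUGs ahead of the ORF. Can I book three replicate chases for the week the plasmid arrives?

Every chase needs a band at time zero, and I'm relying on a start codon to work after being moved out of its surroundings. Recognition of a start can depend on sequence far beyond its immediate neighbours, for reasons nobody knows. Without that sequence, ribosomes may scan straight past.

Our plasmid discards nearly all of those 350 nucleotides. I could end up with eighteen blank lanes and be tempted to call the protein extremely short-lived, when it was hardly made. The evidence comes from one human gene, so in mouse this is only a suspicion, but it's cheap to check.

Native upstream sequence can help an internal ORF more than its extra AUGs hinder it. I'll therefore order two more plasmids, one with the whole native leader and one with that leader's AUGs mutated, keeping the 3′ ends identical. The first week goes to comparing protein and mRNA from all three in transfected 3T3 cells. I can't substitute a quicker test, since the leader's benefit can shrink with transfected mRNA and reverse in extracts. I'll book the chases once a construct gives a band strong enough to follow as it decays.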